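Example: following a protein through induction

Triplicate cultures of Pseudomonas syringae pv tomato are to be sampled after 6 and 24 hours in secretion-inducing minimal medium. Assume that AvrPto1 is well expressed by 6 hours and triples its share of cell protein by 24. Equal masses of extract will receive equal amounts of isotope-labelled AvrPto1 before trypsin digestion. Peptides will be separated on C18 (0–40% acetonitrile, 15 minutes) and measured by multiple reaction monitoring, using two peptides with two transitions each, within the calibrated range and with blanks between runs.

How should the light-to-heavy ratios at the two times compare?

The light signal comes from bacterial AvrPto1 and the heavy signal from a fixed amount of standard. Equal masses of extract are compared, so tripling the protein's share should triple the ratio, however much the culture has grown.

The extract's composition will change between 6 and 24 hours, however, and a short gradient leaves many peptides eluting together. Could the later sample digest or ionise differently? To distort the ratio, that would have to affect light and heavy forms unequally. The labelled protein is digested in the same tube, and its peptides elute and ionise with their light partners, so such effects cancel. An unrelated peptide could contribute to one transition, but it is very unlikely to mimic two transitions on each of two peptides, especially against a well-expressed target measured within the calibrated range.

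The straightforward expectation holds. The light-to-heavy ratio at 24 hours should be about three times that at 6 hours for both peptides, so a starting value of 0.5, for example, would become about 1.5.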